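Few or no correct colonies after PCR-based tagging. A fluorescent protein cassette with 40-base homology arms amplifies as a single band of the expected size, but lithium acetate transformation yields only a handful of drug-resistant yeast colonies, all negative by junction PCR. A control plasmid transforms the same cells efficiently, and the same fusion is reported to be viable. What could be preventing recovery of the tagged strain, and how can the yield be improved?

The likeliest problem is inefficient recombination through the short arms, leaving mostly background colonies. A plasmid needs no integration, so that control can work well while tagging fails. Pool several PCRs and transform 1 to 5 µg of cleaned product into about 10^8 log-phase cells, with freshly boiled carrier DNA and a 30 to 40 minute heat shock at 42°C. Allow three to four hours in YPD before drug selection, or grow overnight on a YPD plate and replica plate, because resistance takes time to develop.

Next comes a primer error, which a clean band does not exclude. For a C-terminal tag, the forward arm should end immediately before the stop codon, in frame with the tag, and the reverse arm should be the reverse complement of downstream sequence. Check both against your strain background, and order purified oligos, since truncated ones lose homology. For an N-terminal tag, check that the cassette does not separate an essential gene from its promoter without supplying another.

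The cassette may also be going elsewhere. An existing MX marker shares TEF promoter and terminator sequences with many tagging cassettes, encouraging marker replacement. Test whether your colonies have lost the old marker, and if so, select for both. If the template plasmid can replicate in yeast, remove it with DpnI.

Finally, the junction PCR could be failing. Run primers flanking the insertion site on your colonies and the parent. A parental band shows an unmodified copy remains, while a larger or missing band, with the parent working, deserves another look.

I would check the design and run that PCR first, then repeat the transformation alongside a no-DNA control and a cassette targeting a proven locus. If only your locus fails, extend the arms to 300 to 500 bases by fusion PCR, or cut near the insertion site with Cas9. If you can get the published strain, simply amplify its tagged allele with long flanks and transform that.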